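Tests that can fail for the same reason add little to one another. In today's reading, clearing, death staining and colony counts can all declare a yeast unaffected by a neighbour's toxin while its cells are changing shape. All three measure only killing or inhibition, so it takes a different observation to notice.

Likewise, fluorescent proteins released from a tether can suggest that prolonged starvation slows export from a cell's endoplasmic reticulum. Possibly only the release is slow. More tethered proteins can't settle that, so a cargo needing no release is required.

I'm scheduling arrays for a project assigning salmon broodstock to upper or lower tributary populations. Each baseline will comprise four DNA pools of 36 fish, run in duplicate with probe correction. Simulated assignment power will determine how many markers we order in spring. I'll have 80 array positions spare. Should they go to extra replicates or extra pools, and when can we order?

Both options send more material through the step I already depend on. That reduces scatter but preserves bias, like adding a fourth killing assay or another tethered protein. Here, pooled readings can inflate Fst, possibly because rare alleles register as missing. I would grow more confident in exaggerated power and order too few markers.

I'll give 72 positions to the individual members of two pools, preferably ones not used for calibration. Comparing their pooled and individual Fst against an unchanged comparison population will estimate the inflation. Then I'll move frequencies of 0 and 1 to 0.025 and 0.975, and shift the tributaries toward each other until panel Fst declines by at least that amount. The spring order must wait for the simulation on those adjusted frequencies.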